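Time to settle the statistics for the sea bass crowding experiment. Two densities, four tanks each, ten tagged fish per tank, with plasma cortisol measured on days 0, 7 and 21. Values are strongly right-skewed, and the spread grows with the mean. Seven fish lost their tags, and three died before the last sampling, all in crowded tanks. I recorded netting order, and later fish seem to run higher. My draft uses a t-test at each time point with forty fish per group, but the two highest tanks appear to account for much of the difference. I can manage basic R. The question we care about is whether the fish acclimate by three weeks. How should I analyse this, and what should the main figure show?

Use a mixed model on log cortisol, because tanks are your replicates and the t-tests overstate your evidence. With lmerTest and day as a factor, fit lmer(log(cortisol) ~ density*day + order + (1|tank) + (1|tank:day) + (1|fish)), using unique IDs.

Use emmeans to estimate crowded to control ratios each day, and test whether the ratio shrinks between days 7 and 21. Acclimation requires an earlier elevation and a final confidence interval excluding a meaningful difference, so nonsignificance alone isn't enough.

Keep both high tanks and all incomplete fish, giving untagged samples new IDs. Report the deaths and rerun without those fish, noting that losing stressed animals can mimic acclimation.

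Plot each tank's geometric mean over time on a log axis, overlaid with treatment estimates and 95% intervals.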